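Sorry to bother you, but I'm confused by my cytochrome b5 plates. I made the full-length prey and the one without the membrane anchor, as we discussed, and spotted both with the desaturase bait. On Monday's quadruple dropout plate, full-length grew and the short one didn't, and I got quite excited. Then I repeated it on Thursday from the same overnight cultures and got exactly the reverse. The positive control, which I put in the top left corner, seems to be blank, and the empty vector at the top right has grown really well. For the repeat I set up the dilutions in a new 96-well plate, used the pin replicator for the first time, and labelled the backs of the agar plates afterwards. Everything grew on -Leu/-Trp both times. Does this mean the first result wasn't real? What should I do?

Your first result is probably fine. A blank positive control opposite a thriving empty vector suggests Thursday's plate is mirrored left to right, which easily happens when you label the back. The -Leu/-Trp plate wouldn't reveal this, because everything grows.

1. Compare the plate, viewed from the agar side, with your 96-well map. If mirroring puts both controls right and swaps the two preys, it agrees with Monday.
2. If it doesn't fit, check the loading order. Colony PCR across the prey inserts will identify the spots by size.
3. Repeat with three fresh colonies each, marking A1 before pinning and using an asymmetric layout.

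Include full-length prey with empty bait, and blot for the short version before concluding that the anchor is needed.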